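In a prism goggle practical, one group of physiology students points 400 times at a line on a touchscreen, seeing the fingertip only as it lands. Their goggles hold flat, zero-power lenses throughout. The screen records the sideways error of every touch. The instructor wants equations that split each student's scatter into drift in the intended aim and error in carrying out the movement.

A hasty analysis that borrowed state-dependent noise from adaptation work would report a coefficient these data can barely constrain. Planning noise appears to grow when a visual shift builds up a large fast learning state, and ignoring it then exaggerates execution noise. Flat lenses shift nothing, so the usual constant variances are appropriate.

Each touch is the aim plus execution noise, y = x + v, with Var(v) = σ². The student retains a fraction a of the aim, corrects a fraction b of the miss, and adds planning noise w of variance s²:

x_next = ax − by + w = Fx − bv + w, where F = a − b.

If the predicted aim has mean m and variance P, the touch has variance S = P + σ². Its covariance with the next aim is FP − bσ², so conditioning on it gives

K = (FP − bσ²)/S,

m_next = Fm + K(y − m),

P_next = F²P + s² + b²σ² − SK².

Minimize the sum of ln S + (y − m)²/S over trials, and report s² and σ² for each student.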